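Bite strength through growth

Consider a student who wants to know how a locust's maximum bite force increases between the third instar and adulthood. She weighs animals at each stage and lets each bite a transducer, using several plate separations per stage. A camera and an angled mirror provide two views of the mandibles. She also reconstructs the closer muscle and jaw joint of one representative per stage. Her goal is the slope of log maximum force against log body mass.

The force a jaw delivers depends on its opening angle, because opening alters both fibre length and leverage. It is natural to suppose that young locusts, which gape widest, lose the most force. Yet the loss depends on distance from the animal's own optimum, and that optimum need not stay fixed during growth. An adult at a modest gape may be worse placed than a nymph at a wide one. Applying one curve to both could then lower an exponent that ought to be raised.

The analysis begins with geometry. The two views locate the joint axis, contact point and opening angle θ. Each force is corrected for sensor leverage, divided by the cosine of its angle to the sensor axis, and multiplied by the contact-to-tip ratio of out-levers, both perpendicular to the joint axis. These adjustments can matter as much as the angle correction.

Next, each reconstruction is rotated to give fibre length L, pennation angle φ and effective in-lever Li, which enter the expression

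F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo.

Here V is muscle volume, Lo is out-lever and Lopt is optimal fibre length. Peak stress σ and shape β come from locusts or close relatives.

The decisive step is to estimate, stage by stage, the angle at which L equals Lopt. Nonlinear least squares is used, preferably with eight or more animals within about 25% of each representative's mass. The estimates are regressed on mass and pooled only if they support a common value.

Each curve, divided by its maximum, gives the available fraction f. Dividing the standardised forces by f and refitting changes the exponent by minus the slope of log f on log mass.

A sound correction tightens the scatter, leaves no residual trend with angle, and withstands omission of sparse stages. It remains an inference that assumes maximal activation, negligible passive forces and unchanging σ and β. A size-related shift is supported in only one ant species, so the student must establish its presence and direction in locusts.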